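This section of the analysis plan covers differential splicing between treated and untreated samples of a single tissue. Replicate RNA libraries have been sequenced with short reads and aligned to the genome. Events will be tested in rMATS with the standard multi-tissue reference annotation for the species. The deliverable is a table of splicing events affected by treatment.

Entry into the final table will require separate evidence for both paths of an event. Each needs either a matching transcript known in this tissue or split reads spanning all its defining junctions, with conditions combined. Significance alone is insufficient because rMATS constructs events from annotated isoforms, expressed or not. Unexpressed ones can markedly expand the results with both real and nonexistent events, and stringent P thresholds remove only some of the latter. As this criterion is unvalidated, we will report the fraction failing it and check principal findings by RT-PCR.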